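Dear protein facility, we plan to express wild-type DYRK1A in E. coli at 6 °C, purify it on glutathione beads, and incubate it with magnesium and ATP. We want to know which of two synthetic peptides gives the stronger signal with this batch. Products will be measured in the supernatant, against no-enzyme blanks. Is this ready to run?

Growing a protein this cold can leave its maturation incomplete, and a reaction that relies on a skipped step may then fail. That probably explains why wild-type DYRK1A prepared your way gains no phosphate on its own Ser97 when given ATP. People measuring that site need Y319E or Y319D expressed at about 6 °C, and cannot use the Tyr321 equivalents, which aggregate.

Your batch will very likely have the same defect. For it to mislead you, however, your answer would have to depend on Ser97 gaining phosphate. Cold-expressed wild type still phosphorylates peptide, and you are asking only which peptide works better with this very batch.

Please go ahead with wild type. Give both peptides equal amounts of beads and the same ATP concentration, sample while product is accumulating linearly, and subtract your blanks before comparing them.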